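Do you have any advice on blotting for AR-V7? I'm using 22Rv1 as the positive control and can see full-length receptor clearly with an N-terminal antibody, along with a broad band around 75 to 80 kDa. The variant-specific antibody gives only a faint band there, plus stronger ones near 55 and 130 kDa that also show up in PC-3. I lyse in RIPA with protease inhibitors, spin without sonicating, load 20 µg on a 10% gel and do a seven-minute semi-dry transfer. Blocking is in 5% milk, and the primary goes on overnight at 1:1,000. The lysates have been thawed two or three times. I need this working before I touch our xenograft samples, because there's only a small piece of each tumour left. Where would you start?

I'd start with fresh, sonicated lysate and a better transfer. Your 75 to 80 kDa band fits AR-V7 plus other truncated variants, so the faint specific band is probably real. The 55 and 130 kDa bands are nonspecific, since they appear in PC-3.

V7 is largely nuclear, and you may be spinning some away with the chromatin. Sonicate on ice, three times for 5 to 10 seconds, before clearing, and freeze single-use aliquots. Load 40 µg on an 8% gel and wet transfer at 100 V for 60 to 90 minutes in the cold, checking with Ponceau.

Run old and new lysates beside PC-3, and probe duplicate strips with your antibody at 1:500 in milk and in BSA. If the N-terminal band is strong but V7 stays faint, change antibody. RevMAb's RM7 clone is well validated. A nuclear extract is the fallback for more signal, and V7-specific siRNA will confirm the band.

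Before using the tumours, rehearse on a spare xenograft if you can get one. Pulverise the tissue frozen and keep a little for RT-qPCR. Use a rabbit primary, because anti-mouse secondaries detect mouse IgG in xenografts, and probe for V7 first, since it's the weaker signal.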